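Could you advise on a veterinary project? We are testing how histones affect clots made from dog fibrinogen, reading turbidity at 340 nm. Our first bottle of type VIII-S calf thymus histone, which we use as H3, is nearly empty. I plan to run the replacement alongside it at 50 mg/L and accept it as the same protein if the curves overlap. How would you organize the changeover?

Start by analyzing both bottles, because probably neither contains much H3. Expect H4 and H2 variants to predominate, although the evidence is limited and your lots may differ. Submit each for tryptic LC-MS/MS, then confirm on a 15% SDS gel with pure histone standards. Overlapping curves would not prove identity, since different histone fractions can produce similar turbidity. Describe all runs with these powders as mixed core histones, stating mg/L and lot. If the project really concerns H3, use this changeover to switch to recombinant protein and repeat the key experiments.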